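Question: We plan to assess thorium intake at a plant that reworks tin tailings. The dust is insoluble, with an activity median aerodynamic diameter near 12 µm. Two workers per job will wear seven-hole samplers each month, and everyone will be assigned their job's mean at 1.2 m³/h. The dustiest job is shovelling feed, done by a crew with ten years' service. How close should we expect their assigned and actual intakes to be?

Best answer: Your figure for each person will come from measuring the surroundings of a few, with nothing measured in anyone's body. An estimate like that inherits every assumption linking surroundings to person. Repeating it improves its precision but cannot reveal a bias shared by all the samples.

Here, the heads can collect half or less of such coarse dust, shovellers breathe nearer 1.7 m³/h, and colleagues can differ twofold. I would expect the most exposed to look safer than they are. In mineral sands work, bioassay can imply three to four times the air-based intake, probably partly for these reasons. For tailings that is only grounds for suspicion, and you shouldn't borrow the ratio.

Settle it by checking the shovellers' air estimates against urine or lung measurements. Confirm that the predicted signal exceeds detection limits and dietary background, then analyse repeated 24-hour urines by ICP-MS, alongside unexposed controls. Divide the net excretion by the ICRP model prediction for 1 Bq/day over each worker's service, and compare with air estimates for those years. Meanwhile, use a sampler validated at 12 µm, verify breathing rates, and sample each shoveller repeatedly.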